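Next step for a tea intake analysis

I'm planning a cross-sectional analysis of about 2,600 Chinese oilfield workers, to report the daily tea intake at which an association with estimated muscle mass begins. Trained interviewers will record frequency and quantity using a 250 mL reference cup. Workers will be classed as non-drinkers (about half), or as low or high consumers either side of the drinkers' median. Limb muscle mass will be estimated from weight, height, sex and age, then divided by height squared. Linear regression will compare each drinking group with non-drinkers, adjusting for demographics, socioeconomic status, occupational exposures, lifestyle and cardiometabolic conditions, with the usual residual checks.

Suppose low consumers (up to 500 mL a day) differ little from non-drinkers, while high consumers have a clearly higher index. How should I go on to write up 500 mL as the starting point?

A median split places its boundary wherever half the drinkers happen to fall. The 500 mL figure therefore describes your workers' habits, and it would move in a population that drank more or less. Each regression coefficient then averages over everyone in its category. A smooth rise from the first cup could give a small, nonsignificant difference in low consumers and a clear one in high consumers. So could a true threshold at 1,000 mL. Adjustment and residual checks on the grouped model won't establish which you have.

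You therefore shouldn't write up 500 mL as the starting point. You can say, “Workers drinking more than 500 mL a day, the median among drinkers, had a higher estimated muscle index than non-drinkers,” giving estimates and confidence intervals for both drinking groups.

To look for an onset, use the recorded volumes as a continuous exposure. Fit a restricted cubic spline with the same covariates and a separate term for being a drinker. If it suggests a flat stretch followed by a rise, compare a segmented model with a straight line and report the breakpoint with its confidence interval. There may be no identifiable threshold.

Also, your index is calculated entirely from weight, height, sex and age. With age and sex adjusted for, it largely tracks BMI, so any curve describes body size. Attributing it to muscle needs a measurement such as DXA.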